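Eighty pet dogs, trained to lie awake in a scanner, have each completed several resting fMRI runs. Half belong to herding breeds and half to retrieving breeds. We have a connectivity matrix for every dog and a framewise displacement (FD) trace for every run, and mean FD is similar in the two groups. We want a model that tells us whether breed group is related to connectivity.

Write measured connectivity as C = N + A(d), where N is neural coupling and A is the artifact produced by the FD trace d. Covarying mean FD assumes that A ≈ b·mean(d). Yet trembling, slow shifting and occasional jerks can share a mean while disturbing images differently.

A better approximation is therefore A ≈ Σ bₖfₖ, with features fₖ describing three properties of d.

- Its distribution gives the mean, median, standard deviation, skewness, log maximum, and fitted gamma shape and log scale.
- Its wavelet spectrum gives the variance fraction at 0.01–0.08 Hz and log(variance above 0.08 Hz / variance at 0.005–0.01 Hz).
- Its persistence gives three Hurst estimates, available from MATLAB's wfbmesti.

These features overlap, so average them across runs, standardize across dogs and extract principal components. Substitution yields C = intercept + β·group + Σ γₖPCₖ + error. Omitting a component biases β if it relates to both breed and connectivity, so compare the groups' scores.

Adequate adjustment should leave no predictable artifact. Regress five components out of C, test whether the features predict the residuals using partial least squares with permutations, and add components until they cannot. Five is a starting point borrowed from humans, so let this test decide.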